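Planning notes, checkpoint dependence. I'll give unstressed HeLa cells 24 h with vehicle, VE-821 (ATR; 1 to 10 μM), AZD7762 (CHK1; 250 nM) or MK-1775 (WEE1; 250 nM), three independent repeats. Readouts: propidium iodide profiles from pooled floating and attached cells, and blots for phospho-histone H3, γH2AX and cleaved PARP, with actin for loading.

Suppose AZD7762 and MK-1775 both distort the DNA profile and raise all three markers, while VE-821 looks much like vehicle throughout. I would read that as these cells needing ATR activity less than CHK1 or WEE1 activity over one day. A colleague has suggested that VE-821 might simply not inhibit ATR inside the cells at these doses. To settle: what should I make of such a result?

If your reading turned out wrong despite clean controls, the hidden step would be target engagement. Actin checks loading, and the other two drugs show that your readouts respond, but none of these measures ATR activity. Your colleague is therefore pointing at the right gap.

How likely is that failure? VE-821 is a well-established, cell-permeable inhibitor that suppresses ATR signalling at low micromolar concentrations. Inhibition could be partial at 1 μM, but little effect at 10 μM would require a substantial loss of potency, such as a bad stock or dilution error. That is possible but unlikely. A quiet result also makes biological sense, because unstressed cells can get by for a cycle with little ATR signalling, retaining some CHK1 activity, whereas direct CHK1 or WEE1 inhibition releases CDK activity more forcefully.

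Could ATR inhibition instead hide damage by reducing H2AX phosphorylation? It could blunt that marker, but ATM and DNA-PK also phosphorylate H2AX at breaks. Substantial injury would also have to escape your DNA profiles and PARP blots, despite your collecting the floating cells.

I would keep your reading: over 24 hours, unstressed HeLa cells tolerate ATR inhibition better than CHK1 or WEE1 inhibition at these doses. That does not make ATR dispensable, since residual activity may suffice and longer exposure may hurt. To close your colleague's question directly, give a short hydroxyurea pulse near the end of treatment and blot for CHK1 phospho-Ser345. I expect VE-821 to suppress its induction strongly.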